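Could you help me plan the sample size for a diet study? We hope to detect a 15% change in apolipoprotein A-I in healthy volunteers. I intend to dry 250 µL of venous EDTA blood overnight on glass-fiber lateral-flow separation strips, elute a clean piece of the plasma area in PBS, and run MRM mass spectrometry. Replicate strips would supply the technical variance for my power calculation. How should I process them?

Take one piece about 5 to 20 mm beyond the red cells. Clean pieces aren't equivalent: the first 5 mm yields almost twice as much protein per area as that stretch. Those distances belong to one design, so on another, compare 5 mm sections and start where recovery flattens.

Then multiply each response by the mean total protein across strips, divided by that strip's total. For well-measured proteins, this more than halves replicate variation, roughly matching liquid plasma. Process study samples identically, and use the normalized variance, plus biological variance, in your power calculation.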